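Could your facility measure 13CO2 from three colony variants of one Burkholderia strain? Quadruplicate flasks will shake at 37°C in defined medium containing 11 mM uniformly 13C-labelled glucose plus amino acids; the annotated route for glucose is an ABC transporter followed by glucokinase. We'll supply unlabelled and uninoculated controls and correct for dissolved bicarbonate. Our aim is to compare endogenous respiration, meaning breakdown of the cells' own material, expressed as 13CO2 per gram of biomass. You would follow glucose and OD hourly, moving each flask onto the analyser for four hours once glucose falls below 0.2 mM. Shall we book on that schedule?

The schedule takes the disappearance of glucose as the moment when the cells run out of labelled food, and in Burkholderia those can be different moments. Alongside uptake and phosphorylation, many members of the genus oxidise glucose in the periplasm to gluconate and 2-ketogluconate, which can accumulate in the medium and be consumed later. An annotated ABC transporter and glucokinase do not exclude that route. Your glucose assay could read below 0.2 mM while several millimolar labelled acid remains outside the cells.

Our analyser could not distinguish 13CO2 made from those acids from 13CO2 made from cell material. Colony variants may well differ in how much they oxidise and how quickly they take the products back up, so an apparent difference in endogenous respiration could simply reflect leftover substrate. Moving each flask at its own glucose threshold allows for different consumption rates, but not for different routes. OD will not settle it either, since a plateau can accompany a switch of substrate and continued growth could come from the amino acids.

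Your unlabelled controls cover natural 13C abundance, the uninoculated flasks cover abiotic release, and the bicarbonate correction covers CO2 retained in the liquid. None reveals labelled products made by the cells. The amino acids, assuming they are unlabelled, contribute almost no 13CO2 directly, although they mean your result describes the glucose-derived portion of the biomass.

Before booking, I would run one flask of each variant and analyse the supernatant by HPLC for glucose, gluconate and 2-ketogluconate at your threshold and through the following four hours. If the acids are negligible and the last glucose disappears promptly, we can book essentially your schedule, counting from that disappearance. If labelled substrate persists in any variant, we should instead harvest all three at the threshold, wash them into warm carbon-free medium and begin the four hours there. Please hold the booking until those samples tell us which protocol you need.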